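Milling a drug with cyclodextrin is meant to pack it into a soluble carrier. Success is usually judged by melting behaviour, diffraction and infrared spectra. But a fragile drug can be partly lost, probably to impact heat and shear, while all three look right. Tests with the same blind spot are little better together than alone.

**Worked case**

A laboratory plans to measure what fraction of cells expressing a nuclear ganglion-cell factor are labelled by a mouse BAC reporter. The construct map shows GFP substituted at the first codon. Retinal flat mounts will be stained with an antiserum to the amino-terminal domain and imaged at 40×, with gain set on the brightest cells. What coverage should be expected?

The measurement compares two signals without establishing that they come from different things. When reference and test share a source, the comparison flatters the test. The antiserum, like the powder measurements, may look the same in success and failure, by lighting up green cells whether or not they contain the factor. Bright staining of the reporter could also push dim native nuclei below threshold. Coverage would then appear nearly complete, although many cells were missed.

Whether that happens in this line cannot be read from its map. A nominal substitution can preserve an in-frame piece of the native protein, and an antibody to that piece makes the comparison circular. Examine single confocal planes at higher gain beside nontransgenic retina, watching for cytoplasmic stain that copies GFP. Sequence and translate the junction, then stain cultured cells expressing any fusion. If they react, calculate coverage against an independent ganglion-cell marker, using GFP in transgenics and the native factor in age-matched nontransgenics.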